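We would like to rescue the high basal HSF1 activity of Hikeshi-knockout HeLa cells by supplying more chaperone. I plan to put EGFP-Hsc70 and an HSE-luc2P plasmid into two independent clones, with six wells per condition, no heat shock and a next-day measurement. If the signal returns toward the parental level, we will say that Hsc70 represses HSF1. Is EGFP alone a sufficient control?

Put a nuclear localization signal on your Hsc70 first. These clones have lost the carrier that imports it, and it cannot silence the reporter from outside the nucleus. The nuclear-targeted fusion cuts the signal steeply and in step with dose. Your current construct will move it even further above the parental level.

One suspicion is that surplus cytoplasmic chaperone keeps luciferase working longer, since the enzyme is an HSP70 client. I wouldn't bet against a real rise in transcription, though. If a constitutive copy of luc2P brightens just as much, dividing by it would be my first try at a correction, but that would still leave your Hsc70 in the wrong compartment.

Keep EGFP alone as the baseline. In each clone, titrate nuclear, untargeted and export-tagged fusions with total DNA held fixed. Add a Hikeshi plasmid condition too, as this lowers the signal and gives you a separate rescue. Then run qPCR for HSPA1A and DNAJB1, and report repression if the nuclear fusion reduces those messages as well as the light.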